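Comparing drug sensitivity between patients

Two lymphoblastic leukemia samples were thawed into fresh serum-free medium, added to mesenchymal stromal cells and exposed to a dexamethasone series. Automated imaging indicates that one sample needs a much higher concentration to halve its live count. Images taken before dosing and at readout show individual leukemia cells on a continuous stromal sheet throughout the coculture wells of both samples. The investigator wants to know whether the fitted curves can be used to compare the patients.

A potency estimate can be used when the counts beneath it are sound. In this type of assay, adding leukemia cells in fresh serum-free medium sometimes detaches the stroma. Holes develop into dense mixed clumps, the software misses nuclei, and the fitted curve becomes unreliable. Suspending the cells in stroma-conditioned medium makes that failure less likely and is a sensible routine for future screens.

Here, the coculture wells themselves showed a continuous sheet and separate cells at both inspections. Detachment did not occur, so it cannot explain the difference. Fresh medium alone is no reason to discard or correct a completed screen.

The analysis therefore proceeds normally. Divide each live leukemia count by the mean vehicle count for the same patient, fit a sigmoid curve against log concentration, and report the half-maximal concentration with its confidence interval and the maximal effect. If a curve never reaches half the control count, report that the required concentration exceeds the tested range. A difference larger than the variation between independent repeats indicates different sensitivity under these culture conditions.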